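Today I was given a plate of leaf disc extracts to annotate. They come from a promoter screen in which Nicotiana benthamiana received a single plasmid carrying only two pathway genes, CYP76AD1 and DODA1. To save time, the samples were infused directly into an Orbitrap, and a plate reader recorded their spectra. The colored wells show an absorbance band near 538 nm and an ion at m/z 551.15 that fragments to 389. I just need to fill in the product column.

No amount of mass resolution will fill that column, because betanin and gomphrenin I share these ions and absorb alike. With no glucosyltransferase supplied, I expect gomphrenin I, probably from a leaf enzyme glucosylating betanidin at position 6 instead of 5. That expectation is lightly supported, so I need a separation. I will take representative wells to a C18 column, confirm that standards of both isomers resolve, and match retention times. Separate spikes should show which standard merges with our peak. Until then, I will write "betanidin glucoside, probably gomphrenin I."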